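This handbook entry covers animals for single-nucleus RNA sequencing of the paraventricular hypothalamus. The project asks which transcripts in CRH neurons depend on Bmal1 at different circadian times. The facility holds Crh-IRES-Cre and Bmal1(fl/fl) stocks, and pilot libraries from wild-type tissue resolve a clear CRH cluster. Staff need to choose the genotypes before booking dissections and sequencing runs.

Use Crh(Cre/Cre); Bmal1(fl/fl) mice as the knockout group. The standard single Cre copy leaves BMAL1 in the target neurons, so dependent transcripts could appear unaffected.

1. Cross the stocks, backcross double heterozygotes to Bmal1(fl/fl), and intercross the Crh(Cre/+); Bmal1(fl/fl) progeny. This makes both loci homozygous in a quarter of the final generation.
2. Score the wild-type and knock-in Crh alleles, because a Cre-only assay gives the same answer for either dose.
3. Include Crh(Cre/Cre); Bmal1(+/+) samples, because the insertion could alter expression independently. Do not use homozygotes if these controls prove abnormal.
4. Confirm protein loss locally, as the basis for this rule is small and experience differs among laboratories. Stain for CRH and BMAL1 in floxed mice of both doses, 24 hours after intraventricular colchicine. Require selective loss and preserved CRH cell numbers.
5. Sequence separate, untreated animals, since colchicine disturbs gene expression.
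6. Harvest under constant darkness, because a lighting cycle can drive these neurons even when their clock is gone.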